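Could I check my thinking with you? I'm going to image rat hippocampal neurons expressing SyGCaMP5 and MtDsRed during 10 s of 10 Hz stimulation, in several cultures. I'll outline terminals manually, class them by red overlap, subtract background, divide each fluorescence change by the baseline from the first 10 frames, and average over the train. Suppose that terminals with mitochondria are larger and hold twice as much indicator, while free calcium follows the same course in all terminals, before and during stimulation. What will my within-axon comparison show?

Picture one SyGCaMP5 molecule on a vesicle. During the baseline frames it sees resting calcium and is mostly dim. Through the ten-second train it binds calcium more often and brightens. Under your assumption it experiences the same calcium history in either kind of terminal, so its average brightness follows the same course.

Could the brighter baseline of large terminals masquerade as a mitochondrial effect? Twice as many molecules give twice the resting fluorescence and twice the change, so the factor cancels in ΔF/F. A bias would need baseline light that doesn't scale with indicator, such as leftover background. You subtract that, and a residue of a few percent of baseline would shift the ratio by only a few percent. Extra indicator could also buffer calcium, but the larger volume offsets that, and you have stipulated identical free calcium anyway.

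Your within-axon comparison should show overlapping ΔF/F traces and the same train average, with a ratio near 1 and a paired difference near zero. Terminals with mitochondria will have about twice the summed raw fluorescence and somewhat less noisy traces, but no systematic difference in normalised response.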